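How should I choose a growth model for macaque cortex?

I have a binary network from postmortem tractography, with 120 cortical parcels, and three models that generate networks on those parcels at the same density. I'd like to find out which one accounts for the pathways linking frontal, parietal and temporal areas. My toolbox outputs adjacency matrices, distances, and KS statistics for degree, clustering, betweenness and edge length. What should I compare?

Most people would take each model's largest KS statistic and pick the lowest. In human networks, though, that score punishes misplaced short edges most, while misplaced long edges do more to shift hubs. Your winner could miss those pathways entirely.

Instead, divide shared edges by empirical edges within short, middle and long bands scaled to macaque cortex, and report the nodal degree rank correlation. Since the evidence is human, check it too: progressively swap your edges for absent ones of similar length, shortest-first and then longest-first, averaging score and degree correlation over about 30 runs.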